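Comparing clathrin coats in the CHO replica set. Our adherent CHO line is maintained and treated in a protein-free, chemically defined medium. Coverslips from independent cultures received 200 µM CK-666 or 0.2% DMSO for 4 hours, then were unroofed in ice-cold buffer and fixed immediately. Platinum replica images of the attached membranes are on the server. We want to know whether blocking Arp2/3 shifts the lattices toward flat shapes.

A quick drug-versus-vehicle comparison would underestimate the role of Arp2/3 if the cells had been dosed in 2–10% serum, where much branched actin survives CK-666. These cells were grown and dosed in protein-free medium, so there is no serum to lower. Analyze the existing set as usual.

1. Code the image files before scoring, because borderline shapes invite biased calls.
2. Note whether each lattice touches branched actin, as the routine check that the drug acted. Networks should be present in controls and missing from most treated lattices. Unbranched filaments are expected in both.
3. Classify lattices as flat, domed or spherical, and trace their areas, since both abundance and size may change.
4. Summarize by cell and then by culture, because lattices on one membrane are not independent replicates.
5. Compare the CK-666 group directly with the DMSO group, which already matches it in medium, solvent and timing. Loss of branches together with more flat and fewer curved lattices supports a role for Arp2/3 in shaping coats on the attached surface.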